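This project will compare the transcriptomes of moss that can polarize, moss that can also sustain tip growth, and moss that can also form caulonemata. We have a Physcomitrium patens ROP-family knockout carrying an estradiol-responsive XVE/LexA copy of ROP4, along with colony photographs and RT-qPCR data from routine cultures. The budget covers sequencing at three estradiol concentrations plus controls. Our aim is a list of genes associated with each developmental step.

Before choosing sequencing doses, we will score phenotypes at closely spaced concentrations below 1 nM. The whole rescue can occur there, with twofold steps separating states. Tenfold spacing could merge two transitions into one contrast and assign genes to the wrong step.

The pilot will use 0, 0.02, 0.07, 0.2, 0.4, 0.6, 0.9 and 5 nM β-estradiol, plus 1 µM. We will declare no plateau or failed rescue without that last plate, since some lines need it for maximal induction. If it adds expression or rescue, we will titrate between 1 nM and 1 µM. The low range rests on limited evidence, so transitions falling elsewhere will be bracketed in twofold steps.

Solvent-only colonies must return to the null phenotype, and dosed wild type must remain normal. Cell shape, subapical cell length and caulonema frequency at five days will then determine the three sequencing doses. RT-qPCR will not guide this choice, because it may not resolve low doses.

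Differential expression models will treat the states as ordered categories. Wild type will be sequenced separately, since transgene expression may plateau below the family total.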